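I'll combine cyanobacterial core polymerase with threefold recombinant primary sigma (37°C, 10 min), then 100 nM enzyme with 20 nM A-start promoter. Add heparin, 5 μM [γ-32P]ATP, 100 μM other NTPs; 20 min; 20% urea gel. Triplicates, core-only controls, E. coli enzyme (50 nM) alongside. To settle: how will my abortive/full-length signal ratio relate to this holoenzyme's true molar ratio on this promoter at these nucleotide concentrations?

The γ-phosphate of ATP stays in RNA only when ATP is the initiating nucleotide, since every internal addition releases it as pyrophosphate. On an A-start promoter, each transcript therefore has one labelled position, whether it is three nucleotides long or full length. All products draw on the same ATP pool, so band signal is proportional to the number of molecules, with no correction for length or A content.

Heparin captures free polymerase and limits full-length synthesis to roughly one round, while promoter-bound enzyme can release many abortive products before escaping. Those repeated releases are part of the ratio I want. Low ATP may affect initiation and escape, but I am defining the ratio at these concentrations.

Could assembly with recombinant sigma give a misleading level of abortive synthesis? It would have to produce a different kind of initiating complex. Primary sigma normally binds core spontaneously and reversibly, and a threefold excess for 10 minutes reproduces that association. If some sigma is inactive, fewer holoenzymes form, lowering both signals together. Leftover core cannot initiate efficiently at the promoter and is suppressed by heparin, and the core-only lanes will reveal any background. There is no good reason to expect reconstitution to distort the ratio.

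For each lane, I'll sum the background-subtracted abortive bands resolved from free ATP and divide by the full-length band, using an unsaturated exposure, then average the triplicates. The E. coli reactions get the same treatment. Their lower enzyme concentration mainly changes total signal, which cancels within a lane.

The abortive/full-length signal ratio should equal this holoenzyme's molar ratio under these conditions, within measurement error. A signal ratio of 20 would mean about 20 abortive RNAs per full-length transcript.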